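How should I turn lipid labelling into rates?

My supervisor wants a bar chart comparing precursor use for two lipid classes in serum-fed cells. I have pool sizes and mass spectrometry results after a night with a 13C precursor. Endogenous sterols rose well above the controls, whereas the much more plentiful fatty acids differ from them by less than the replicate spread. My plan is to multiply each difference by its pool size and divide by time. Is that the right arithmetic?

Best answer: For the fatty acids, you would be multiplying noise. A pool swollen with serum lipid can take in as much precursor as the sterols and still look unlabelled against natural 13C. Multiply your smallest detectable excess by pool carbon to get only an upper bound on incorporated tracer carbon.

For the chart, feed the 14C precursor, which has almost no natural background. Transesterify the extract, resolve both classes on a thin-layer plate and count them. Each rate is band dpm divided by medium dpm per nmol of precursor, time and cell number. Check it against your bound in matching units.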